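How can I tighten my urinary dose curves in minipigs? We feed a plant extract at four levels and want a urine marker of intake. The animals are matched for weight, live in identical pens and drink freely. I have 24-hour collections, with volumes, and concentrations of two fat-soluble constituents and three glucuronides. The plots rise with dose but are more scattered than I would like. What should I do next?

Find out whether concentration actually falls with urine volume within a dose group before you convert anything to daily output. For each analyte, take logs of the detected concentrations and their volumes, subtract the respective group means, and regress the first set of residuals on the second. A slope of −1 means pure dilution, and zero means no dependence on flow. Multiplying by volume tightens the log-scale scatter only below −0.5. Plot volume against dose as well, because a trend there would change your signal.

The multiplication is tempting, but matched animals sampled for a whole day may have little dilution left to correct, and every spill enters the product. In rats it can worsen most analytes, with even polar ones improving only slightly or declining. That evidence is thin and may not transfer to pigs. Your glucuronides are the likeliest to benefit, though their scatter could easily come from absorption, metabolism or assay recovery.

Fit both versions in the same pigs, and resample pigs within feeding levels to get an interval for the R² difference. Stay with concentration unless amount clearly wins.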